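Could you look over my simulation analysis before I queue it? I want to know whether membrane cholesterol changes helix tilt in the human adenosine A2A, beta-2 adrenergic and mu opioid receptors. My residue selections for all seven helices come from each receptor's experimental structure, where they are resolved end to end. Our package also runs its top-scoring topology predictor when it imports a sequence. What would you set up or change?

Your setup can stay. I'd advise differently if the predictor supplied the residue selections, because high-scoring tools sometimes lose or add helices in a large share of human GPCRs. One lab's best performer can also trail in another. In that situation you'd want curated boundaries or a consensus tied to experimental evidence, and your own comparison on familiar receptors before relying on one program.

Your helices are defined by coordinates, so the prediction never reaches the tilt calculation. I would proceed as follows.

1. Confirm that residue numbering survives system building, and use identical selections with and without cholesterol.

2. Run several independent simulations per condition and discard the equilibration period.

3. In each frame, fit an axis through each helix's alpha carbons and measure its angle to the membrane normal. Treat kinked helices consistently.

4. Average within each run, then compare conditions using runs as replicates.

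Leave the package's predictor alone and queue the jobs with your structural selections.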